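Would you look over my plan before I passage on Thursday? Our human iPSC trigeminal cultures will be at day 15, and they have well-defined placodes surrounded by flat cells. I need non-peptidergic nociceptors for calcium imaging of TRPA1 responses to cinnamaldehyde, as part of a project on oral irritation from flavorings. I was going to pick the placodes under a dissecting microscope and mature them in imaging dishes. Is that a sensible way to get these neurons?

Most people would start by picking the placodes, and for your experiment that is right. Picking causes trouble when the goal is CGRP release, because the surrounding flat cells appear to maintain peptidergic identity. That goal calls for replating the whole culture. You want non-peptidergic neurons, which are what isolated placodes tend to become.

Go ahead on Thursday. Lift the clusters with as little of the surrounding layer as you can, transfer them to coated imaging dishes, and mature them as planned, watching survival after the move.

Confirm identity in mature cultures by looking for persistent RUNX1 and RET with no CGRP. Some early CGRP or TRPV1 staining is no reason to change course, since it occurs with either fate.

When planning the imaging, allow for only about half the neurons responding to a TRPA1 agonist. That is a rough guide based on limited evidence, so run a pilot dish with cinnamaldehyde and a vehicle control. Use your own responder fraction to decide how many fields to record.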